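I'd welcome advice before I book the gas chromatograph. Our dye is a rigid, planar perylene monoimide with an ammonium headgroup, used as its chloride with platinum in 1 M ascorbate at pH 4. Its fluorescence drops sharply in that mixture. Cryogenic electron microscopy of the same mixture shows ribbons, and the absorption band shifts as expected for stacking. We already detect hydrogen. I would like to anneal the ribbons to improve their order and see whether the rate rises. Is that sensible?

Yes, go ahead. Weak emission in ascorbate is a warning with flexible cationic dyes, which can dissolve there and need iodide to assemble and become active. Your chromophore is rigid and planar, and you can see its ribbons in the working medium. Dimming is a normal consequence of stacking for such dyes, and longer-range order may help excitons or charges travel. You have no reason to change the salt.

1. Split one batch of ribbons before adding platinum. Keep half at room temperature, and heat the other half under nitrogen in the dark before cooling it slowly.
2. Check absorption spectra, microscopy and X-ray scattering to see whether order improved without decomposition.
3. Add equal platinum to both, and match dye concentration, donor freshness and pH.
4. Purge at least three vials of each, then stir them under identical illumination with a dark control.
5. Sample the headspace at several times and compare the initial slopes.

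A gain is plausible but not guaranteed. Adopt annealing if the improvement exceeds the scatter between vials and holds for a second batch.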